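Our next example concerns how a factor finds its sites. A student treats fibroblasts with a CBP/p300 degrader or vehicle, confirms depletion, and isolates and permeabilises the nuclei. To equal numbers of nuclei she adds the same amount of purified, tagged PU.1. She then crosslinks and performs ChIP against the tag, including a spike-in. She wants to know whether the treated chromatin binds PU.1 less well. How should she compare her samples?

Ask yourselves where the protein came from. Had living cells made it from a doxycycline-responsive construct, the degrader could have increased the supply and obscured weaker binding. She would then have needed to measure it and adjust induction to match.

But she pipetted in equal amounts of purified PU.1, so the drug had no way to alter its production. She can simply normalise to the spike-in and compare treated with vehicle signal, taking CBP/p300-rich and CBP/p300-poor sites in turn. Similar signal means similar binding under these assay conditions.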